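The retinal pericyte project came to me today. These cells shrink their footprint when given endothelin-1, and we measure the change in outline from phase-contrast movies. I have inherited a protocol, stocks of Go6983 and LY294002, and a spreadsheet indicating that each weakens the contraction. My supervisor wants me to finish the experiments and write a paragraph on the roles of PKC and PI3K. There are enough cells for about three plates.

Simply repeating this would use up my cells without settling anything. When I compare the drugs' reported off-targets, L-type calcium channels appear under both, and calcium entry is an obvious way to influence contraction. Survival assays and phosphorylation blots will not help me choose, because successful kinase inhibition could accompany an unrelated block.

Plate one matters most. It gets wortmannin, freshly diluted to 1 µM or less, and a PKC inhibitor chemically unlike Go6983. I will confirm that both kinases stay suppressed for the whole movie. If contraction survives either treatment, the corresponding old hit was probably off-target.

Plate two gets graded doses of nifedipine and diltiazem, with and without endothelin, plus PMA by itself. PMA can tell me about sufficiency, but nothing about atypical isoforms.

Plate three is for calcium imaging. Do these cultures have functional L-type channels, and do my inherited drugs reduce entry through them? Blaming the channel would also take knockdown, especially if only large blocker doses work.

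For now my paragraph will describe contraction as sensitive to two compounds. I will name kinases once independent tests agree.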